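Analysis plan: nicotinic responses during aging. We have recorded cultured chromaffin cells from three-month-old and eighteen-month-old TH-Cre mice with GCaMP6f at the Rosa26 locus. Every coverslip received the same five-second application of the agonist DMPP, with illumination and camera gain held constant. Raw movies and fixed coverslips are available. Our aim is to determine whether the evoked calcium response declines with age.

Averaging F/F0 across all cells is customary, but assumes expression cancels. TH-Cre labels unevenly despite Rosa26, and barely fluorescent cells can read about sevenfold lower, possibly because autofluorescence inflates F0.

We will therefore plot amplitude against background-subtracted baseline, define brightness classes, and compare ages within each, reporting counts and kinetics per mouse. Small, normally timed responses in dim cells will be provisionally attributed to weak expression. Because evidence for that link is limited, we will immunostain for GFP and tyrosine hydroxylase. We will evaluate Sox10-Cre for more uniform labeling in later cohorts.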